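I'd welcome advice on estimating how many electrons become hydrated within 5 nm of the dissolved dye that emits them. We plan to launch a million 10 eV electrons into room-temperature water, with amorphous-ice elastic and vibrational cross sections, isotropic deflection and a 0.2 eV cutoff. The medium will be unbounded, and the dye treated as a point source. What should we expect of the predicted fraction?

Sampling noise is the usual worry when scoring a small volume, but a million tracks will pin down even a fraction of one percent.

I'd look harder at your use of values inferred from a solid to describe motion through a liquid. Numbers obtained that way may hold only for the original material and analysis. When they set the step length of a random walk, an error alters the spread of the whole population, however many walks you average.

In your model, the elastic table largely sets how far an electron goes before forgetting its direction. Ice values can make that distance too long, even when properly used as isotropic momentum-transfer values, and 10 eV lies in the worst-affected range. Your cloud may be severalfold too wide, leaving too few electrons within 5 nm and suggesting too little chemistry near the dye. The origin of the discrepancy is unsettled, and other groups' results are mixed, so check it in your own code.

Keep the ice vibrational losses, but use liquid-derived elastic mean free paths together with their own angular distributions. At each energy, invert the cumulative distribution of (dσ/dΩ)sin θ to draw the polar angle, and draw the azimuth uniformly. Avoid scaling up the ice table, which can fix one energy range while missing others. Before quoting a fraction, test both versions against photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation, roughly 7–8 nm at 8–14 eV.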